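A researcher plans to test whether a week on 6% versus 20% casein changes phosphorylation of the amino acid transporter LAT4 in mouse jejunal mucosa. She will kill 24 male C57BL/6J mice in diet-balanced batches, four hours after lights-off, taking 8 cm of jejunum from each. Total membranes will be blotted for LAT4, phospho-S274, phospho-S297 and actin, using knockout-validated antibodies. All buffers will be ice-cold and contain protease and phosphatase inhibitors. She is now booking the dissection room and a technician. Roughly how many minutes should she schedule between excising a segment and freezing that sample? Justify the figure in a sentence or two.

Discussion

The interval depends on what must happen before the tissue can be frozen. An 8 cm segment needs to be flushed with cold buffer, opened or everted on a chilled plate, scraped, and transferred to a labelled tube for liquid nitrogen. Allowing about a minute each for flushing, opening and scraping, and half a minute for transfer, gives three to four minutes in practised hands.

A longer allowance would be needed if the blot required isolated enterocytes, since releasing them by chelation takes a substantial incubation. This blot requires full-length LAT4, so what matters is whether scraping delivers it intact. Jejunal mucus carries digestive proteases, and a scraper probably ruptures cells straight into them. Washing and detaching whole villi would remove much of that material before lysis, at the cost of more time for phosphorylation to drift.

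Reasoning cannot say which loss is worse, and the answer comes from a small amount of experimental data. LAT4 in scraped mucosa tends to degrade, sometimes beyond use, while cold villus isolation gives readable blots in which phosphorylation changes remain detectable. How much drift occurs is uncertain. She should check one trial preparation for a full-length band and smaller fragments before starting.

She should schedule about 50 to 60 minutes to obtain washed villi, and a little over two hours in all if she freezes them as finished membranes. Three washes, 30 minutes in ice-cold PBS with 2 mM EDTA, and release and pelleting of the villi are worth that time, because scraping risks leaving no intact LAT4 to measure.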